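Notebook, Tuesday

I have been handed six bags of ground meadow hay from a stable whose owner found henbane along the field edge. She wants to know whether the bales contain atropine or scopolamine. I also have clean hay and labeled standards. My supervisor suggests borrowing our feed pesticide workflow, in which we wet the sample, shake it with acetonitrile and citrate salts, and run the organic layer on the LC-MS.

Where will these compounds be when I take off that layer? The buffer sits near pH 5, well below both pKa values, so nearly every molecule will be a cation. Wetting the hay gives them an aqueous phase to stay in, and I throw that away. This is probably why water depresses their signals in tea.

So my starting point is dry: 2.5 g of hay, labeled standards and 20 mL of acetonitrile, with a minute of vortexing and 30 minutes of shaking. Only then will I add about 1.6 g of citrate salt mix, spin, clean up and concentrate.

I am extrapolating from sparse evidence in another material, so I need wetted portions too, at the same acetonitrile volume. I will spike clean hay before and after each extraction and divide the raw areas, before over after. Corrected values could look perfect either way. Water stays out unless my comparison argues for it.

Real henbane fragments may resist extraction more than spikes do. Before clearing any bale, I will cross-check contaminated material with acidified aqueous methanol.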